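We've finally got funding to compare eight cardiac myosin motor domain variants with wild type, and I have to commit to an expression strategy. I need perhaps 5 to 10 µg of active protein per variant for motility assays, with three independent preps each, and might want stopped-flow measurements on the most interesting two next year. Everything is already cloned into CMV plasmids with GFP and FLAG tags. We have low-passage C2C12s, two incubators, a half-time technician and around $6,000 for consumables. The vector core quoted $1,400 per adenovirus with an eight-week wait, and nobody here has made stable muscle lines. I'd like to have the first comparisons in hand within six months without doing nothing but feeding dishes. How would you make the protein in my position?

I'd transiently transfect C2C12s with your existing plasmids and purify from myotubes, which supply the chaperones cardiac myosin needs. A few micrograms are realistic this way, whereas nine adenoviruses would cost $12,600 and stable lines would take months of feeding.

1. Spend the first month piloting wild type. Transfect roughly 95% confluent, attached cells with GenJet or the pricier jetPRIME, starting around 10 µg DNA per 100 mm dish and comparing two reagent ratios. Skip GenJet's recommended suspension method, which impairs differentiation and gives little expression. Apply its complexes for 20 minutes in just enough serum-free DMEM to cover the cells, then add growth medium.
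2. Switch to 2% horse serum about 3.5 hours later, feed daily, and harvest around day seven. Snap-freeze pellets so you can batch purifications.
3. Lyse with MgATP, capture on anti-FLAG resin and elute with peptide. The motors will carry mouse light chains if your constructs include the lever arm.
4. Remove dead heads by pelleting with actin and ATP, twice if needed, then attach motors through anti-GFP for motility.
5. Size the 27 preps from your active yield, provisionally five to ten dishes each to total 5 to 10 µg across three preps. Run staggered, independent transfections through months two to five, with wild type alongside.

Allow most of your $6,000 for this. If the pilot still needs more than about ten dishes per prep by week six, make adenovirus in-house or prioritize fewer variants.

Stopped-flow usually needs hundreds of micrograms or more, so seek $4,200 next year for three viruses, covering your best two variants and wild type.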